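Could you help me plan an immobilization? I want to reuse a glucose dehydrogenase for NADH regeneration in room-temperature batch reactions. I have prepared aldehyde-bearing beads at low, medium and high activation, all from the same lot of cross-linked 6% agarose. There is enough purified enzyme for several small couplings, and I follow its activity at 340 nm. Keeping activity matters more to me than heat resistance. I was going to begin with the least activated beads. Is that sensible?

Yes, begin with those. Fewer aldehydes mean fewer bonds to each enzyme molecule and less chance of distorting it.

That reasoning can fail on a hydrophobic carrier such as lignin, where sparse functionalization probably leaves bare backbone that adsorbs and inactivates protein. Such a material calls for dense groups or a hydrophilic coating, along with a quenched control to detect adsorption. Your beads are agarose, which is hydrophilic and binds very little protein by itself, so the ordinary procedure applies.

1. Measure the specific activity of the free enzyme, and check that it survives the coupling buffer specified for your beads. Glyoxyl groups normally need about pH 10. Avoid Tris and glycine, whose amines compete for aldehydes.

2. Offer the lightly activated beads about 5 mg of protein per gram and mix gently. Keep some enzyme in the same buffer without beads, so that you can tell inactivation in solution from binding.

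3. Assay the supernatant at intervals until its activity stops falling. Calculate yield as (offered activity − supernatant activity) / offered activity.

4. Reduce the linkages with sodium borohydride to make them permanent, and wash the beads thoroughly. Measure protein in the supernatant and washes to find how much stayed bound.

5. Assay a weighed portion with stirring and report activity per gram. Divide the bound enzyme's specific activity by that of the free enzyme to obtain recovered activity.

6. Run several reaction batches with the same beads, washing between them, to confirm that the activity lasts.

Move to the medium activation only if coupling is too slow or incomplete, or if the catalyst fades too quickly during reuse. In that event, compare the two at equal loading and contact time. Otherwise, keep the lightly activated beads and scale up.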